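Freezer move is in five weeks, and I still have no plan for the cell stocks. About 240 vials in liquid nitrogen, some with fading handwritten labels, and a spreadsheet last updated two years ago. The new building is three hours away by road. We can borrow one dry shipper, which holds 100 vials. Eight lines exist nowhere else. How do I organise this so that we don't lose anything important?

Back up the eight unique lines now, and never let all the vials of any one travel together. The rest can move in three shipper runs.

- This week, thaw one vial of each unique line, giving any last vials to your best culturist. Book the shipper and arrange off-site backup storage.
- In week two, inventory with a partner, one box at a time in nitrogen vapour. Photograph labels, record positions and set aside unreadable vials until every unique line is accounted for.
- In week three, test the cultures for mycoplasma and freeze six to ten vials each. Charge the shipper for 24 hours and check its hold time with a logger.
- In week four, test-thaw the new stocks and send two or three vials of each off site. Have the receiving tank cold and alarmed.
- In week five, move replaceable lines first as a rehearsal, then split the unique lines between the other runs. Recharge between trips and keep everything below minus 150°C.

If your current tank is also moving, borrow one to receive the vials. Check whether the shipper takes boxes or canes, since repacking is when vials warm up. Culling to 200 vials, including new stocks, saves a trip, while a specialist cryogenic mover is better if everything must go in one day.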